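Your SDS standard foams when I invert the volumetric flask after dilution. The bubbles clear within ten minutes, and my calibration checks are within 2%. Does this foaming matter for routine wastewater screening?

No, that foaming doesn't matter for routine screening. SDS normally foams when you invert it, and calibration checks within 2% show that your preparation is working well. A little surfactant collects on the bubble surfaces, but it returns to the solution as they collapse.

Just make up to the mark before you invert, while the meniscus is easy to see. Running the water down the wall of the flask helps keep it clear. If the level looks slightly low after mixing, don't top it up, because the missing liquid is in the foam and on the neck and stopper.

Ten or so slow inversions will mix it thoroughly. Let the bubbles clear as you do now, pipette from well below the surface, and carry on with your screening.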